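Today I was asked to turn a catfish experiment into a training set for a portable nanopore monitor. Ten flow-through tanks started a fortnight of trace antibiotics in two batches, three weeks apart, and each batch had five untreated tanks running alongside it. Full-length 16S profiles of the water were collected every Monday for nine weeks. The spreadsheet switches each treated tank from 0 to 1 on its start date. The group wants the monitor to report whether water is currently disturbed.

That switch never turns off, so it assumes that water remembers antibiotics as a host microbiome can. Water may look like controls a week into washout while skin is still altered, and low doses may need two weeks to register. Most of those ones could describe ordinary-looking water.

I will keep that column as exposure history and build new labels from training tanks only. For each batch and Monday, I will equalise depth, calculate Bray–Curtis distances and run PERMANOVA against that day's untreated tanks, permuting whole tanks. I will also check whether treated-to-control distances exceed control-to-control and baseline distances. Keeping four tanks per group matters, since three cannot give p below 0.1.

Baselines and controls are negatives. End-of-exposure sets become positives if they diverge. Early sets start as uncertain, and washout sets get "no detectable disturbance" unless divergence persists. Ambiguous sets are omitted.

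Finally, I will check that held-out scores rise and fall with each batch's own schedule. The expected timings are only weakly established, so I am measuring ours.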